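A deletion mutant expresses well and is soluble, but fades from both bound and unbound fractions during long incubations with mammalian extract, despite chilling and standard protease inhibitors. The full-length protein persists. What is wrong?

Most likely the deletion has exposed a flexible or poorly folded region that is being degraded in the extract. Chilling only slows this, and standard cocktails don't effectively block the proteasome. Alternatively, the mutant is slowly aggregating or sticking to the tube.

Incubate it in extract without beads, comparing DMSO alone, fresh MG132 at 20 µg/mL (about 42 µM), and MG132 plus 1 µM pepstatin and 2 mM EDTA. Blot total samples at the start and end, plus the spun pellet and a hot SDS rinse of the tube. Inhibitor rescue indicates proteolysis (not necessarily proteasomal, since MG132 also blocks calpains and some cathepsins), while signal in the pellet or rinse indicates physical loss. An antibody to another epitope will reveal tag clipping.

Next time, add whichever inhibitors help to every extract and binding buffer, including controls, or the lost mutant will pass for a weak binder. Bind for an hour or less with 0.1% NP-40 and low-binding tubes. If it still fades, move the deletion boundary outside any predicted domain.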